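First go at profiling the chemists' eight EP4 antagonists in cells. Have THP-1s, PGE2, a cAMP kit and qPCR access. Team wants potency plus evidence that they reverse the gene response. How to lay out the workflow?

Use cAMP to rank all eight, then take the best two or three and one weak compound into qPCR. Include a known EP4 antagonist, such as grapiprant, throughout.

First establish the assay window. Try 2,000 to 10,000 cells per well in 384-well format, in serum-free buffer with 0.5 mM IBMX, and titrate PGE2 from 0.01 nM to 1 µM for 30 minutes. THP-1s can also signal through EP2, so check that the reference antagonist removes most of the response. If it doesn't, lower the PGE2 or include the EP2 antagonist PF-04418948.

For potency, preincubate compounds for 30 minutes, then add PGE2 at its EC80. Run ten-point, fourfold dilutions from 10 µM in duplicate on three days, with constant DMSO. Convert signals to cAMP before fitting, and report IC50s with the PGE2 concentration, since they depend on it.

For genes, pilot 10 nM PGE2 at 1, 4 and 24 hours without IBMX. Good candidates are NR4A2 and THBS1 induction, or suppression of LPS-induced TNF. If responses are weak, try PMA-differentiated cells. At the best time, titrate PGE2 on your chosen gene, use that gene's own EC80, and confirm that the reference antagonist reverses it. A gene can saturate at much less PGE2 than cAMP does, so a good compound could remove most of the cAMP signal yet look inactive by qPCR. Then test five antagonist concentrations in three experiments, with vehicle, PGE2-only and compound-only controls, two reference genes and a viability check. Report percent reversal, and keep serum low and constant because protein binding can reduce apparent potency.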